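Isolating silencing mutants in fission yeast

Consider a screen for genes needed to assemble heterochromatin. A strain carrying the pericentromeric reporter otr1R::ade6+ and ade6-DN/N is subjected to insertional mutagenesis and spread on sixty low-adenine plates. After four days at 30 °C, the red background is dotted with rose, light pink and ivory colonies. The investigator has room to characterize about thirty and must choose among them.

First plate clr4∆ carrying the same endogenous ade6 allele, together with the parent, under the screening conditions, and pick colonies that match clr4∆. Complete heterochromatin loss appears faint pink to nearly white with ade6-m210, but distinctly pink with ade6-DN/N. In this screen, the matching pinks should be taken and the reds and ivories left.

Ivory colonies look like stronger hits, but they may have more heterochromatin than pink ones. Mutants of the chaperones Hsp90 and Mas5 can be near-white while retaining subtelomeric heterochromatin. Transcription mutants can be similarly pale, for unknown reasons. In epe1∆ cells, silencing of the pigment pathway gene ade5 can even whiten a colony whose reporter remains off, which RT-qPCR of the reporter will reveal.

Because RNAi mutants are also pink, test restreaked candidates for tlh or cenH transcripts, which rise strongly with general heterochromatin loss. Confirm that H3K9me2 falls to background at both dg and tlh by ChIP, relative to act1.

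Color provides only enrichment. The evidence comes mostly from one group and results elsewhere are mixed, so verify the pattern with your own controls.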